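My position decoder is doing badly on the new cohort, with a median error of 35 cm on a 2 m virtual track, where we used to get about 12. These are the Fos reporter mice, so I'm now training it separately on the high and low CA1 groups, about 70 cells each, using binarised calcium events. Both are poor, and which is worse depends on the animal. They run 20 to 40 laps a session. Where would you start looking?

I'd start with cell count, since 70 CA1 cells may include too few place cells to cover the track. Pool both groups, then subsample an old dataset to 70 cells with matched laps. If pooling helps and the old error approaches 35 cm, that's your explanation.

Otherwise, binarising may discard too much, so try deconvolved amplitudes in 250 to 500 ms windows, with 5 cm bins, running periods only and cross-validation by lap. Next, compare odd and even lap maps. Unstable fields with little anticipatory licking suggest more training is needed, while fields drifting together suggest misaligned imaging and position timestamps.

Compare high and low groups at equal cell counts against shuffles, and don't interpret the flipping rank yet. If both stay poor, compare spatial information and reliability per cell.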